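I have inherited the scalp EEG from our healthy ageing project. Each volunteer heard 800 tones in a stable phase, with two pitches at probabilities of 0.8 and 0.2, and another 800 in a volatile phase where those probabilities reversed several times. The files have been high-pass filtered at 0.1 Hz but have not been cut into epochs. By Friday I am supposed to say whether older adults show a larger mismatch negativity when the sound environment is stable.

I will count a pitch change as a deviant whenever at least two identical tones precede it, in both phases. Standards need the same minimum history, so I will take the third tone of each run, which also keeps the counts comparable.

My habit would be to demand five repeats to secure a strong prediction, but what would that cost? A minimum run of k gives about N(pᵏq + qᵏp) deviants from N independent tones with probabilities p and q. For my phases, that means roughly 53 with five and 128 with two, before blinks take their share. The reversals make this approximate, so I must count from the actual logs and again after rejection.

Fifty trials sounds respectable, and would do for the overall mismatch. However, I am after a difference between two differences. Its standard error per person is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and the counts cover both tone types in both phases. That is about twice the error of the overall mismatch, on a smaller effect. I could get a beautiful waveform and still miss a real phase difference. The shorter history should cut my error by about a third.

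Harder filtering would reduce the drift that inflates σ, but could distort components and shift the effect. I will keep the filter and retain more trials.

Before looking at averages, I will register two tones as primary and five as a sensitivity analysis, including central electrodes around and just before 200 ms. Then I will compare effect sizes and confidence intervals. If five gives a similar estimate with a wider interval, I will suspect low power. I will also match preceding run lengths across phases to see whether local repetition explains any difference.

These checks matter because the rule rests on one paradigm in young men, and two may not be optimal.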